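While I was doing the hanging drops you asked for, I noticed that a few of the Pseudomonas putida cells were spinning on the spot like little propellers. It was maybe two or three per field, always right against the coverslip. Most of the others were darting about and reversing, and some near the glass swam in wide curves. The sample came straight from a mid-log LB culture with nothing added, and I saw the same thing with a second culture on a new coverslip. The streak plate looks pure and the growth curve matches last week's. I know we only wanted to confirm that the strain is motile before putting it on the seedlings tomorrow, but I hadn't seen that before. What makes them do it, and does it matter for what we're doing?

Those cells have stuck to the coverslip by a flagellum. The motor keeps turning, but the filament can't, so the cell body spins instead. It's called tethering, and a few per field is perfectly normal.

The rest is normal too. Darting and reversing is how P. putida swims with its polar flagella, and the wide curves arise because drag near the glass pushes the rotating body and flagella sideways in opposite directions.

You've confirmed that the strain is motile, so go ahead with the seedlings tomorrow. If you wash the cells first, spin gently (around 3,000 g for five minutes) and resuspend without vortexing, since flagella can shear off.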